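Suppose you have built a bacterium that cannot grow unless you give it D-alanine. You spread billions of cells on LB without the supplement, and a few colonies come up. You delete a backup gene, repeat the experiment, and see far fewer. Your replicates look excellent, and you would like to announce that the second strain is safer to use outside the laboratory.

Ask yourselves what a cell must do to be counted. It has to bypass the requirement, and it has to hold together. With barely enough wall material, it may manage only the first. Your deletion might therefore leave plenty of escapees that LB never shows you.

So divide each washed culture, from both strains, between LB and a protective medium: brain-heart infusion agar with 100 grams of sucrose per litre and five millimolar magnesium sulfate. Include supplemented plates of each for viable counts. Wait for the stragglers, and verify colonies on the selective medium where you found them. Divide verified colonies by viable cells plated, then compare strains within each medium, with confidence intervals. Your safety claim takes the higher frequency.

With E. coli, be prepared for around ten times more escapees, and for your improvement to shrink or disappear. Can you just multiply by ten? No, because that figure rests on few strains, and the gap varies between them. The media also differ nutritionally, so bursting remains the likely explanation without being proven. Run both and see.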